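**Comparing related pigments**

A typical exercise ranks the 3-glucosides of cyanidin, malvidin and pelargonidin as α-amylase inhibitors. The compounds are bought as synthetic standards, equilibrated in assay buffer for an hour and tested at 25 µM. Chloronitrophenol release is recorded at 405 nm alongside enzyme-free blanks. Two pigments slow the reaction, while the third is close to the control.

Hidden inhibition is a concern with black carrot preparations, where co-purified material may amplify the product signal and null results need calorimetric confirmation. These pigments, however, are commercial monoglucosides with no plant carryover, used at low concentration. Absorbance is therefore appropriate.

Subtract each blank slope, calculate percent inhibition as 100 × (1 − sample rate/control rate), and rank the compounds. Report the third as showing little or no inhibition at this dose. Because results are not uniform between laboratories, confirm that your order holds in independent replicates.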